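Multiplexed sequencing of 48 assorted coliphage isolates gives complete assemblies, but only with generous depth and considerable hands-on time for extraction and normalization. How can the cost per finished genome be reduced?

I'd start by removing host DNA and miniaturizing the library prep. A 50 kb phage needs only about 17,000 read pairs at 2 × 150 for 100× coverage, so needing generous depth usually means wasted or unevenly shared reads.

Your existing data will show which. If many reads map to E. coli, improve the DNase treatment of the filtered lysates. If a few starved libraries dictate the depth, sequence lightly and top up only those. If coverage dips within genomes, suspect library bias and reduce PCR cycles or use a ligation prep for those isolates.

To save labour, skip PEG for lysates above about 10^9 PFU/mL. Treat 200 to 500 µL with DNase and RNase, add EDTA, digest with proteinase K and SDS, and purify on magnetic beads in a plate. Use quarter-volume library reactions, trying eight known isolates first. Include a T4 relative if you have one, as their glucosylated DNA can tagment poorly and may read low in dye assays, so check its input by absorbance. Bead-linked tagmentation largely normalizes yields if the input saturates the beads. Otherwise, pool the amplified libraries from one PicoGreen plate, weighting by genome size where known.

Aim for 50 to 100×, subsample any excess before assembly, and buy part of a shared run. Reserve Sanger reads for isolated gaps and ends. Nanopore rapid barcoding is a good alternative when repeats are the obstacle, although heavily modified DNA, as in T4 relatives, can basecall poorly.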